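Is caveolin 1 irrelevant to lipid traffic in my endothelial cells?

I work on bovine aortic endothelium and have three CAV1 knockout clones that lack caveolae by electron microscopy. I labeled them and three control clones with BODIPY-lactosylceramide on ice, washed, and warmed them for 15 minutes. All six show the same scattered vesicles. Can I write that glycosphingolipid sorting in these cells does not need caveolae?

Not yet. Caveolae bud slowly, so other routes probably dominate those 15 minutes. In mouse fibroblasts, knockouts look normal that early and missort only after hours of lipid excess. A longer chase will not supply that excess, because it adds no lipid.

Start with 5 µM albumin-complexed probe, left on for 3 hours at 37 °C. Wash, chase without probe for 1 hour, add 20 nM LysoTracker Deep Red near the end, and image live. For each cell, divide background-corrected BODIPY intensity inside the LysoTracker mask by whole-cell intensity. Offset one channel by more than a punctum's width to estimate chance overlap. Missorting would appear as bright lysosomal puncta and loss of the perinuclear pool. Keep cold binding and 15-minute uptake as controls that should match.

The evidence is largely qualitative, comes from immortalized mouse fibroblasts, and is mixed across labs, so check it in your endothelium. Vary concentration at a fixed time, then time at a fixed concentration, to find whether and where your genotypes diverge. Confirm any difference by restoring caveolin 1.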